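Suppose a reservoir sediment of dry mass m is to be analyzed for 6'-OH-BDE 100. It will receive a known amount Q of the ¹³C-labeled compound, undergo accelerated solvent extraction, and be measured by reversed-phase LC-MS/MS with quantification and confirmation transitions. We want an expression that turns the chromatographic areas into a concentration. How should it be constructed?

Sum the parent peak and the slightly earlier peak in each channel, and take the ratio of those sums. The reasoning follows the signal from sample to result.

1. The sediment enters extraction holding an unknown native amount X and the labeled amount Q. Each gives two chromatographic peaks, with the earlier one enhanced by accelerated solvent extraction. This premise rests on bench observation in one workflow rather than a controlled comparison.

2. Matrix can move retention times, but native and ¹³C forms essentially coelute. The labeled trace therefore fixes both positions in each injection. Call its parent and earlier areas Lp and Le, and the corresponding native areas Np and Ne.

3. The customary ratio Np/Lp omits signal associated with both forms. Assuming the two compounds have similar detector responses, their areas can be added:

   R = (Np + Ne)/(Lp + Le).

4. If native and label behave alike, their shared losses cancel and R tracks X/Q. Integrate the standards identically and fit R = a(X/Q) + b. The sample concentration is then

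   C = Q(R − b)/(am).

5. If the earlier compound is rearranged parent, the sum gathers diverted signal. If it is an isomer already in the standards, the sum could introduce bias. Its origin is unsettled, making summation a workable default without proven superiority.

6. An unrelated environmental isomer can also contribute to Ne, so a detection with Ne alone is tentative.

7. Cancellation in the algebra does not guarantee accuracy. Spike blank sediment with native compound and label before extraction, and calculate

   relative recovery = 100% × amount found/amount added.

   Expect roughly 50% even with summed areas, a shortfall that remains unexplained.

For the reservoir sample, calculate C from all four areas and report it together with the measured relative recovery.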